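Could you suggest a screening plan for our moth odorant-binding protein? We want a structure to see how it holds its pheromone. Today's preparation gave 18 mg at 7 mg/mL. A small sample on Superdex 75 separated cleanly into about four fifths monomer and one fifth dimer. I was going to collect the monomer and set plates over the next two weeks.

Most people store the biggest peak and draw on it, but that pool can drift back into a mixture, and the neglected species may be the only one that crystallizes.

Separate and screen half today. Leave half concentrated at 4 °C, where dimer may become the majority. Check peak areas daily for three days or longer, then fractionate once the ratio settles, or earlier if protein is being lost. Set matched screens immediately, never recombining pools, since crystallizability can fade with storage. Evidence here is sparse, so give both forms full screens.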